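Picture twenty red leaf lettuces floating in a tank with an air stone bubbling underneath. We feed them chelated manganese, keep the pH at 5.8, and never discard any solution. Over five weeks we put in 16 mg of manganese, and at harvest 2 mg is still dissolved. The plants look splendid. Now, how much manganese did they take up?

You want to say fourteen milligrams, but all you can say is fourteen at most. The plants might hold all of it or less than half, even if your other nutrients balance beautifully. We aren't sure where the rest goes, so don't tell me it must be in the roots. And don't just halve the number, because some systems have no gap at all. Dry the young leaves, the mature leaves and the roots. Weigh and analyze each, multiply mass by concentration, and add. That sum is your uptake.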